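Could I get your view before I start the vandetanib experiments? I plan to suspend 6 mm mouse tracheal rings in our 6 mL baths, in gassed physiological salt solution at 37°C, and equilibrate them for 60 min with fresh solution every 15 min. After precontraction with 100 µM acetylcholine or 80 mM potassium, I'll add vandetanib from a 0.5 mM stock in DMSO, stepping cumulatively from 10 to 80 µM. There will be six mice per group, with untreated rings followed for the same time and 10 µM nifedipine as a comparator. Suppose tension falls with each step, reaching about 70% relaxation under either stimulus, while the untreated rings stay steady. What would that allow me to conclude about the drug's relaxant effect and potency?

The transducer reports smooth muscle force, whatever causes it to change, and each drug addition also delivers solvent. From a 0.5 mM stock, 10 µM vandetanib brings 2% DMSO, and 80 µM brings 16%, requiring about 1.1 mL added to the 6 mL bath. A few tenths of a percent would usually be tolerable, but 16% is over 2 M, enough to depress contraction substantially through osmotic and direct effects. That volume also dilutes the calcium and the stimulant.

If vandetanib were inactive, tension would probably still fall with each step under both acetylcholine and potassium, plausibly by the whole 70%. Untreated rings would stay steady because they receive no DMSO, and nifedipine would show only that the tissue can relax.

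The result would therefore show that the drug and solvent mixture lowers tension, but would establish neither a relaxant effect of vandetanib nor its potency. A much stronger stock is needed before starting. If solubility permits, 40 mM would reach 80 µM with 12 µL, or 0.2% DMSO. Parallel rings should receive identical cumulative vehicle additions, the bath should be checked for precipitation, and potency should be fitted to the vehicle-corrected responses.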